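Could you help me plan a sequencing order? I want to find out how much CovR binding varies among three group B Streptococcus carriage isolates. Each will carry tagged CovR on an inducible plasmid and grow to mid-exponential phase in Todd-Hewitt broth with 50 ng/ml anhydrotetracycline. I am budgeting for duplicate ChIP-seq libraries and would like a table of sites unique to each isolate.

Budget for 200 ng/ml as well as 50 in every isolate. That makes twelve ChIP libraries, plus untagged and uninduced controls. With only the low dose, common sites can miss the cutoff and enter your table as unique. Stronger induction reduces this problem, sometimes at the cost of more background.

- **At harvest,** save cells for a Western blot and a Phos-tag gel. Keep the Phos-tag extracts cold and unboiled, apart from one heated control. Phosphorylation differences can mask sites in any isolate, but weak peaks could also reflect scarce protein or an inefficient pull-down. Laboratories report different effects of phosphorylation, so you need your own measurements.
- **When calling peaks,** require over fourfold enrichment and an irreproducible discovery rate under 0.05 everywhere. Isolates share a site if each passes at either dose.
- **When comparing,** examine individual enrichments, with promoter and non-promoter sites on separate sheets. Peak totals do not measure activity. Mark faint signals above onefold as unresolved.

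List a site as unique only after reviewing phosphorylation, gene presence and local sequence in the isolates that lack it.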